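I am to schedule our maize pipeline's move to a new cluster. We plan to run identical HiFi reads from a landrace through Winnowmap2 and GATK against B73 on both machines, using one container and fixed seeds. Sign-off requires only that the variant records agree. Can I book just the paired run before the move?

Software drift is the usual fear, but the shared container fixes the versions.

I do notice that mismatches will be counted as variants with no estimate of false calls, a setup in which routine errors inflate the total. Landrace reads with no home in B73 can map confidently onto other repeats, and Winnowmap2 would probably score below minimap2. For that to mislead me, though, my conclusion would have to depend on the calls being true.

Sign-off depends only on agreement. A false SNV produced on both machines shows faithful reproduction just as well as a real one. Changing aligners or filtering simulated reads by origin would add nothing to that answer. I'll book the paired run as planned and compare the records, ignoring the file headers.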